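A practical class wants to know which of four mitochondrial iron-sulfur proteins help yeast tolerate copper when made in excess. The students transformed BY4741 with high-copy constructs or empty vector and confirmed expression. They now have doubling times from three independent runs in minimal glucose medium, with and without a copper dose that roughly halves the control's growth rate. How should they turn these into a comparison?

The host is BY4741, which already has a defective Hap1 respiratory regulator and retains its antioxidant enzymes. Extra protein speeds growth only when its function is limiting. Hap1-proficient cells may have reserves that conceal the benefit, but that concern does not apply here, so the ordinary comparison stands.

Exponential growth gives OD(t) = OD(0) × exp(μt). Setting OD(T) = 2 × OD(0) yields μ = ln(2)/T, where T is the doubling time. Protection is therefore μ(construct) − μ(vector) in copper. Calculate it for each run, and check that untreated cultures show no similar advantage.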